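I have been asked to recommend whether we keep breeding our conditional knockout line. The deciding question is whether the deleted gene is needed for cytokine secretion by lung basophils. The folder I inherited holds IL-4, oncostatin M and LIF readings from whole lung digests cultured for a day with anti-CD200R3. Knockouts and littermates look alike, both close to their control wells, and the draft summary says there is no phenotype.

Closing the colony now would treat a possibly failed stimulation as proof that the gene is dispensable. Anti-CD200R3 (Ba13) can leave even normal lung digests silent, although their basophils transcribe the receptor. I will repeat with anti-FcεRIα (MAR-1) at 1 µg/mL, unprimed, giving each genotype its own isotype wells. I will sample at 3 hours, since waiting a day raises background and misses LIF. Not every lab sees this difference, so I will run Ba13 alongside. Only once littermate IL-4 clears isotype can I judge the knockout.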